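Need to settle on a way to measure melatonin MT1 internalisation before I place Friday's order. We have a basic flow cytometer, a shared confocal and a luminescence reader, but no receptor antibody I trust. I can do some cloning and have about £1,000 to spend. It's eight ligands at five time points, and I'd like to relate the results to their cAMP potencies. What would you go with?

I'd put HiBiT on the MT1 N-terminus and measure surface loss with Promega's Nano-Glo HiBiT Extracellular Detection System. It needs no antibody, suits full concentration curves and should fit your budget, but get a quote and check your well count.

Express it at low levels in white 96-well plates. Stagger ligand additions for 5, 15, 30, 60 and 120 minutes at 37°C, then add reagent, read promptly and normalise to time-matched vehicle. Pilot melatonin first, since internalisation may be modest, then run full curves at the best time.

Measure inhibition of forskolin-stimulated cAMP with the same construct, comparing Emax and potency relative to melatonin, because amplification flatters cAMP potency.

For single concentrations, N-terminal FLAG with flow cytometry on chilled, unpermeabilised cells is a good alternative, although slower.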